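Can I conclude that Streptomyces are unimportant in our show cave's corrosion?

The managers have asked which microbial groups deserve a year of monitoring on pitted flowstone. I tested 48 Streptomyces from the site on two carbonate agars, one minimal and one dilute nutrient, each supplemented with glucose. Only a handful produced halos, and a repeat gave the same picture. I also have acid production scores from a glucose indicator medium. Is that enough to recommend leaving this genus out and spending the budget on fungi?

Not yet, because none of your isolates has been tested without sugar. Glucose favours clearing on dilute nutrient agar but can inhibit it on minimal agar, so you may have found only a minority of the dissolvers. Repeating the same plates would repeat the inhibition. The indicator scores can't settle it either, as strains can acidify that medium without clearing carbonate.

Rescreen before advising the managers. The first step matters most.

1. Pour minimal carbonate agar with no added sugar. Each litre takes 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g CaCO₃. State the nitrogen source in your report, since ammonium salts can lower the pH during growth.
2. Pour a matching set with 5 g/l glucose, because occasional strains may depend on it.
3. If you have room, include 1:100 nutrient agar with 2.5 g/l CaCO₃, both with and without 2 g/l glucose. The sugar-free nutrient plate is the first to sacrifice, as it is unlikely to clear, probably owing to ammonia from amino acid breakdown.
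4. Put all 48 isolates on every medium and leave them for four weeks at 28°C next to uninoculated controls. Record growth and halos as separate observations.
5. Calculate the share positive on each medium and the share positive on any. Quote the latter as "at least this many", and describe the rest as having no detectable dissolution on the media you name.
6. Within the minimal pair, count isolates clearing only without glucose and those clearing only with it. An excess of the former points to suppression. This check is worthwhile because the evidence comes from a narrow range of strains, and no multiplier can repair your old count.

If many isolates now clear, your reason for dropping the genus disappears. Halos still show only what they can do on agar, so linking them or the fungi to the pitting will take measurements in the cave.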